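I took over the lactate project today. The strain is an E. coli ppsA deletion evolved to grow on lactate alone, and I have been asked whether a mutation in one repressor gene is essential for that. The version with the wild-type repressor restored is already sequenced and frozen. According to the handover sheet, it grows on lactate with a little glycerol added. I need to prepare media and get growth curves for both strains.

I shouldn't use that recipe for starters. A repressor is easy to break again, and lactate could enrich those mutants before I take a reading. I would wash them, inoculate them, and wrongly call the original mutation unnecessary.

I'll keep the supplement and replace lactate with alanine, another route to pyruvate. It might favor the same mutants, so I'll compare alternatives for escape and check that the parent keeps its phenotype. Then I'll follow eight washed, independent starters per strain on lactate for at least five days, with viability controls, and resequence the whole gene in any revertant that grows.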